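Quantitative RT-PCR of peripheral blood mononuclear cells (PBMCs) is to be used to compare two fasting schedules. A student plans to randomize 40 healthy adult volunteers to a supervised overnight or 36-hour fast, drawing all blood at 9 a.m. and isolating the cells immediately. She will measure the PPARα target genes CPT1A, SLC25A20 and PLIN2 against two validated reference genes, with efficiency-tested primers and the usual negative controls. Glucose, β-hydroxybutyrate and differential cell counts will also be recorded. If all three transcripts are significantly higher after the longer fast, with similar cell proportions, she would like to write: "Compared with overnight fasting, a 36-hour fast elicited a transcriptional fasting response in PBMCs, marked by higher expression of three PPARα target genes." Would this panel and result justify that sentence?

The sentence requires that fasting duration caused the difference, that the difference reflects expression within the cells, and that the wording claims no more than was measured.

Randomization and supervision support the causal comparison. Drawing all blood at 9 a.m. matches time of day, and immediate isolation limits changes after collection. Validated reference genes, tested efficiencies and negative controls address the main measurement artifacts. Fasting could alter the mixture of circulating cells, but the sentence would be used only if proportions were similar. Finer subsets could escape a differential count, although the claim concerns PBMCs as a population and would still hold at that level.

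What remains rests on two labels. The first is "PPARα target genes." These genes also respond to other regulators, including PPARδ, so their rise would not prove that PPARα drove it. The sentence, however, only identifies them as targets, which they are. It does not assert receptor activation or dependence, so no antagonist experiment is needed.

The second is "transcriptional fasting response." Quantitative RT-PCR measures transcript abundance, which depends on both synthesis and decay, but "marked by higher expression" makes clear that abundance is meant. The genes also fit the physiology. Fasting releases fatty acids, CPT1A and SLC25A20 support their entry into mitochondria, and PLIN2 coats the droplets that store them. Three related genes could not establish a genome-wide program or increased fat oxidation, but neither is claimed. Nor must they be unique to fasting, since the fast is experimentally assigned, with glucose and β-hydroxybutyrate available to corroborate it.

If all three transcripts are significantly higher and cell proportions are similar, the panel justifies the sentence as written.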